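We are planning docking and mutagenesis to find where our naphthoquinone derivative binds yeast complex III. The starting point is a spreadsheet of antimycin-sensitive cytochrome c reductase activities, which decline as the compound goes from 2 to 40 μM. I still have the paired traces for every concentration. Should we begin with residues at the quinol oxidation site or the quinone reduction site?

First find out whether there is inhibition to map. Quinones can shuttle electrons from quinol to cytochrome c, and that route may carry more when antimycin blocks the enzyme. Your paired subtraction would then remove too much.

Return to the traces and display the slopes without antimycin, the slopes with it and their difference on common axes. Split each loss relative to vehicle using Δdifference = Δtotal − Δbackground. If the background grew while the total held, you have no demonstrated inhibition to guide mutations. If the total declined over a stable background, confirm by respirometry and then choose residues.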